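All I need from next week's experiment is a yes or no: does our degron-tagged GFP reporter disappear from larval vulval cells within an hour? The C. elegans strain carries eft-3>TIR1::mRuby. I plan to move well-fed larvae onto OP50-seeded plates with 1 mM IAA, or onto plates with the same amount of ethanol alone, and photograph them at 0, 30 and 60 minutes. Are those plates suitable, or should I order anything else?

Your plates are suitable. Ethanol-dissolved auxins give poorer lawns at around 4 mM, which matters when a phenotype depends on feeding. You are asking only about reporter loss over an hour at 1 mM. In these cells, with your receptor, IAA should nearly eliminate the signal, about as well as the water-soluble alternative, potassium naphthaleneacetate (K-NAA).

Keep exposure settings constant, subtract background from the vulval fluorescence, and divide by the mean of the ethanol-only animals at each time. Go ahead with the IAA you have.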